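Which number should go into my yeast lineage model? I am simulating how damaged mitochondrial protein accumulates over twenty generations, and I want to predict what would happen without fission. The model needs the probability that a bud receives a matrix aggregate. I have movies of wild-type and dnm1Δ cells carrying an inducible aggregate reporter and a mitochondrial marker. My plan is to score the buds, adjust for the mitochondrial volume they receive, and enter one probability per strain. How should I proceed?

**Best answer:** Get another strain before fitting that probability. In dnm1Δ, fusion continues unchecked and builds nets where aggregates collect. Mothers can then retain them as well as wild type does, or better, so your model could predict that losing fission gives cleaner daughters. Adjusting for volume will not help, because aggregates are not spread evenly through that volume.

Take the parameter from dnm1Δ fzo1Δ, which has no fission but stays tubular. Remove DNM1 before FZO1 to preserve mitochondrial DNA, and verify the shape by imaging. Also make dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous, to probe how much clustering still occurs through the matrix. Your existing mutant becomes a shape control.

Induce for about 90 minutes, track clustering for at least 90 more, and score aggregate-positive buds in 150–300 cells per strain. Compare cells with equal starting counts too. Expect slower clustering and greater transmission in the double mutants.

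Label the simulated condition "no fission or fusion," since both are missing. Treat the mgm1Δ estimate cautiously, because Mgm1 also shapes cristae.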